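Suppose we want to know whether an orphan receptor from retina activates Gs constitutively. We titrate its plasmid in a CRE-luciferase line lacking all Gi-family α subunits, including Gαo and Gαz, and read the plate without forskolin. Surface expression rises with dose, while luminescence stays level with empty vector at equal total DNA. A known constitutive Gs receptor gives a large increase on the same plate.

Write the signal schematically as L = B + S − I, where B is background, S is receptor-driven Gs stimulation and I is receptor-driven Gi inhibition. Dividing by vector gives F = 1 + (S − I)/B.

In cells possessing both pathways, F = 1 implies only S = I, so opposing activities could be hiding each other. These cells lack the entire Gi family, however, making I = 0 and S = B(F − 1).

The ordinary reading therefore holds without further pathway blockade. With F near one and a responsive control, report no detectable constitutive Gs activity in this line.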